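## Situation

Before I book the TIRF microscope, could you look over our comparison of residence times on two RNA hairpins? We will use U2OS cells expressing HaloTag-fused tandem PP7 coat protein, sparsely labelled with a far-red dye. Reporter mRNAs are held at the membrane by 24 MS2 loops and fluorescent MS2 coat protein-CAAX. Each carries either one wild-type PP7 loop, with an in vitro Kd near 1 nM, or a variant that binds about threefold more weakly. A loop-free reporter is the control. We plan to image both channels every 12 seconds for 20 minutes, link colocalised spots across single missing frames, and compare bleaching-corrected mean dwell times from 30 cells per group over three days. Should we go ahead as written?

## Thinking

The comparison depends on both hairpins holding the protein for several frames, so I would start with the timescale. A Kd of 1 nM does not fix it. Association at a million per molar per second gives a residence time of about 1,000 seconds, while a hundredfold faster association gives 10 seconds. The variant could be threefold shorter again. Cellular salt, 37 °C, helicases and passing ribosomes could also shorten binding well below its test-tube value.

Some other worries fade on inspection. Gap linking could merge successive binders, but with sparse labelling the replacement will usually be dark. The loop-free reporter measures chance colocalisation and nonspecific sticking. The tandem protein removes dependence on dimerisation, and the many membrane anchors should keep the RNA in view and slow it considerably. Bleaching matters mostly for long events, and you already correct for it.

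The frame interval is the concern that survives. Suppose the true means were 9 and 3 seconds. Most events would be missed or appear in just one frame. If you counted each detected frame as 12 seconds, the measured means would be about 16 and 12 seconds, turning a threefold difference into roughly 1.3-fold. Requiring two frames would compress it further and enrich for rare stuck molecules. You could then wrongly conclude that the hairpins behave alike in cells. Neither the loop-free control nor bleaching correction would repair that, and 30 cells would merely make the biased answer precise.

I cannot tell from the affinity that binding really is this brief. Dwells of minutes remain plausible, but I consider the risk substantial, and checking costs only one session.

So I would not book the three days as written. Book a pilot that images all three reporters at about two frames per second, and also at your planned interval, and compare the bleaching-corrected survival curves. Then set one interval for the main experiment at no more than about a fifth of the shorter specific dwell time. Keep 12 seconds only if the variant stays bound for a minute or longer.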